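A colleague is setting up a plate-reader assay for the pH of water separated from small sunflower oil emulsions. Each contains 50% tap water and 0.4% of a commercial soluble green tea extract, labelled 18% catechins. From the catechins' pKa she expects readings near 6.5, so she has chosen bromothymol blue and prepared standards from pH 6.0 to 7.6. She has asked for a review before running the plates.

The label accounts for only 18% of the powder, which suggests a formulated blend. The rest may contain acid to preserve the catechins, and tap water has little bicarbonate to neutralise it. A prediction from catechins alone can therefore be two or more units too high. Her samples could lie near pH 4, where bromothymol blue is fully yellow and cannot distinguish one value from another.

She should look for acidulants, carriers and solution pH on the specification, then test the powder itself. Dose divided by water fraction is 0.4% divided by 0.50, or about 8 g/L. Dissolving 0.40 g in 50 mL of her tap water and reading it with a calibrated electrode will show which range she needs. This matters because the low estimate comes from a single product, and other brands may be much milder.

If the reading is in the low fours, bromocresol green would suit, with dye-free blanks for the tea's colour. She should confirm by electrode on water from finished emulsions, with and without extract.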